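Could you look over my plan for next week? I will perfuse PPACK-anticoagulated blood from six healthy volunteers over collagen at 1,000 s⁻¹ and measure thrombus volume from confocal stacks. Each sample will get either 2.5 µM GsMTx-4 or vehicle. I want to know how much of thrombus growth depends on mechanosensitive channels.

Thrombus volume reflects several pathways, including the ATP-gated channel P2X1. GsMTx-4 cuts P2X1 calcium responses by about 40% in washed platelets. If that carries into blood, your comparison may overstate the mechanosensitive contribution.

Split each volunteer's blood four ways: vehicle, 2.5 µM GsMTx-4, 1 µM NF449 (a P2X1 antagonist), and both drugs. This design works under your conditions. Compare both drugs with NF449 alone for action beyond P2X1, and GsMTx-4 with vehicle for the total effect. Neither is established as the better mechanosensitive estimate, so report both reductions with their denominators.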